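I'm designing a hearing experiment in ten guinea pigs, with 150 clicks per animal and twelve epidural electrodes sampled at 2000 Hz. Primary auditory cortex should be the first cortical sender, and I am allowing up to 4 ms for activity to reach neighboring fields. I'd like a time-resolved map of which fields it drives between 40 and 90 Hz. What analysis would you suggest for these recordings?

Rapidly sampled evoked EEG can be predicted very well by a model that gets its connections wrong. In rats given whisker stimuli, a General Linear Kalman Filter fitted to all trials together at 1000–2000 Hz, with standard constants, cannot pick the known driver from the second-ranked site. Fitting the trials individually can. For guinea pig hearing, treat this as a risk to check, since the evidence comes from rats.

I would therefore run that filter 150 times per animal, once for each click. Leave the data at 2000 Hz, with an order of eight and both adaptation constants at 0.02. Turn each run into squared partial directed coherence, and average the 150 maps over your band. Individual fits are slower to adapt, so hold their peak times up against known auditory latencies.

Then bootstrap, across animals, the margin by which primary auditory cortex's outflow exceeds the next field's. Doing the same for a joint fit will show whether it hides your driver. If neither 95% interval clears zero, rework preprocessing, order and constants. Once the click-by-click margin clears zero, use that map.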